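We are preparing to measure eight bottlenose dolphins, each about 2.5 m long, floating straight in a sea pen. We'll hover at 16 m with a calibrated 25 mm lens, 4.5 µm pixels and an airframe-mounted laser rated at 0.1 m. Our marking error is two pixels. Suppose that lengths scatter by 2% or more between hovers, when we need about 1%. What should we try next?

You have two errors that respond oppositely to distance. Moving closer makes an object's ends easier to locate, but magnifies the proportional error in the range that scales it. Improving the smaller of the two achieves almost nothing.

Two pixels are only about 0.2% of your dolphin, so a better camera would be wasted, and descending would probably make matters worse. The likely culprit is height, whose effective error over water appears to be 0.3–0.4 m despite the rating.

Try climbing. At 40–50 m, expect roughly a third to a half of the spread, with little change in mean accuracy. The best height is near √(Lfs/(kp)), using animal length L, focal length f, height error s and pixel pitch p, all in metres, and marking error k in pixels. With s = 0.35, yours is 49 m. Start at 45 m, correct for tilt, smooth spurious laser readings, and confirm the improvement on fresh flights over a known length.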